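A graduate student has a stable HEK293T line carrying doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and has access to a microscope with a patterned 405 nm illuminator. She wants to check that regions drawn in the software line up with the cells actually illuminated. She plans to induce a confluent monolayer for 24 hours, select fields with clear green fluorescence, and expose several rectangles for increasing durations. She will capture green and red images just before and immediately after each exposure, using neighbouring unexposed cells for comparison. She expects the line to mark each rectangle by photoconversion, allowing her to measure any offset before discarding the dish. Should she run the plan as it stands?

The first thing I wonder about is whether PhoCl leaves a visible mark, since its job here is to cage Cre. Violet light converts its green chromophore and cuts the backbone, after which the fragments separate and fluorescence is lost. The red form is therefore transient and may be faint. That would matter if she came back hours later looking for red cells, but she is imaging both channels immediately before and after. Even with little red signal, she should see a rectangle of reduced green. Ordinary bleaching could contribute, but it would report the illuminated position just as well.

Next, the light also releases Cre, which could enter the nucleus, and the ERT2 cages may leak. Neither affects a measurement that needs no recombination and ends with the dish being discarded. Longer 405 nm exposures could stress the cells, but the duration series lets her use the shortest one that gives clear contrast. Doxycycline can fluoresce weakly under violet excitation, although at induction concentrations I would expect little background in these channels.

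Could the mark move? The protein can diffuse within a cell, so a partly illuminated cell may dim throughout, blurring the boundary by about a cell width. It should not spread into neighbours, and the cells will hardly migrate between consecutive images. That resolution suits a question about which cells are illuminated. Patchy expression is handled by her choice of clearly green, confluent fields and by the before images, while the unexposed neighbours reveal any fading caused by imaging itself.

I am fairly confident that she can run the plan as it stands. I expect the rectangles to show most clearly as loss of green, with any red gain as supporting evidence.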